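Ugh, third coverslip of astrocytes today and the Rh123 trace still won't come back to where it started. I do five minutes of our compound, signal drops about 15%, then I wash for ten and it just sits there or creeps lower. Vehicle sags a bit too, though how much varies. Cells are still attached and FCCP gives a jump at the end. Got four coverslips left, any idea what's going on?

Since vehicle sags too, my bet is dye leakage, perhaps with bleaching, so the original baseline is gone. Some of that 15% may be drift, although the compound could also wash out slowly. The FCCP jump can't separate these.

I'd use the four like this:

- Give all identical loading and a 15 minute wash, then record 10 minutes of baseline with dimmer light, one frame every 15 seconds.
- Alternate two vehicle and two compound runs, rinsing out FCCP thoroughly between them.
- Close the shutter for three minutes during washout. Continued decline suggests leakage, while a pause suggests bleaching.

Compare each trace with its own extrapolated baseline. Rejoining it means recovery. A compound-only gap suggests a lasting effect or extra dye loss, which you can check another day with 10 nM TMRM present throughout.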